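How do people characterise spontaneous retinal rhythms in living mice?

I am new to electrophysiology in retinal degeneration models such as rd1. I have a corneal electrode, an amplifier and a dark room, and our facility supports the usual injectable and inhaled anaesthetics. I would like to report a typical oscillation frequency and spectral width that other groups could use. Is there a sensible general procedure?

The spectrum of this rhythm depends on the anaesthetic as well as the retina. In rd1, ketamine/xylazine gives a hump at 10-15 Hz that is around 5 Hz wide, with or without paralysis and ventilation. Urethane gives a taller spike at 7-8 Hz that is some 4 Hz narrower. Picking the cleanest spectrum would therefore mislead you, although urethane is fine for merely detecting an oscillation.

Use ketamine/xylazine, because its frequency matches isolated retina, where NMDA blockade leaves the rhythm unchanged. The underlying bipolar and AII amacrine network is sensitive to inhibition, so diazepam almost silences it, and isoflurane and barbiturates are suspect.

Record in darkness at 0.1-500 Hz, sampling at 2 kHz. Filter five-second epochs at 1-45 Hz, discard artefacts and average each eye's spectra. Model log power as an aperiodic background plus Gaussians, and report the Gaussian mean and 2.355 times its standard deviation. Verify that healthy controls lack the peak and that it follows neither breathing nor pulse.

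Always state the anaesthetic alongside your numbers. Direct comparisons are small and do not establish awake values.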